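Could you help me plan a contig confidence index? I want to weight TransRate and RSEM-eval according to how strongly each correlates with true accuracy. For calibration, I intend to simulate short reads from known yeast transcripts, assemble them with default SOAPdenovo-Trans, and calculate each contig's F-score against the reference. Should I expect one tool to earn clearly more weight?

These scores come from read evidence, while accuracy comes from the reference, and some accurate contigs end up scored at the bottom for reasons still unsettled. Expect the bottom group to affect your weights: including it can roughly halve RSEM-eval's correlation, handing TransRate a lead that reverses without it.

Locate each tool's bottom band on a plot against F-score. Calculate Spearman correlations on everything, then without contigs in either band. Report both, since the reduced set was selected by the scores themselves. If the order or gap shifts, present both sets of weights and declare neither tool generally superior.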